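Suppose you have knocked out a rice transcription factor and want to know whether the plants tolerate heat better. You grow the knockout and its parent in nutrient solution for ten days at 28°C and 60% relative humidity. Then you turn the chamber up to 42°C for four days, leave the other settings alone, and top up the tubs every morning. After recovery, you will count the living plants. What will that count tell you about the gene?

It may largely tell you which line holds its water. Shoots can dry to death above submerged roots whenever leaves lose water faster than roots supply it.

Work out the air's vapor pressure deficit in kPa: 0.6108 × exp[17.27T/(T + 237.3)] × (1 − RH/100), with T in °C. By turning one dial, you raised it from 1.5 to 3.3. Yes, evaporation cools leaves, but over days of this heat, expect more survivors in humid air.

So heat both lines at 60% and near saturation, with about 50 seedlings per group in three independent runs. Pilot three and four days to avoid killing everything, and score after ten days of recovery.

Now compare the gaps between the lines. If the knockout's lead shrinks in saturated air, water retention is implicated. Whatever lead remains suggests additional protection, perhaps faster heat shock protein induction.

The evidence here is narrow, so track leaf temperature and water content yourselves. If plants in drier air are no hotter, yet lose more water and die more often, dehydration probably outweighs cooling.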